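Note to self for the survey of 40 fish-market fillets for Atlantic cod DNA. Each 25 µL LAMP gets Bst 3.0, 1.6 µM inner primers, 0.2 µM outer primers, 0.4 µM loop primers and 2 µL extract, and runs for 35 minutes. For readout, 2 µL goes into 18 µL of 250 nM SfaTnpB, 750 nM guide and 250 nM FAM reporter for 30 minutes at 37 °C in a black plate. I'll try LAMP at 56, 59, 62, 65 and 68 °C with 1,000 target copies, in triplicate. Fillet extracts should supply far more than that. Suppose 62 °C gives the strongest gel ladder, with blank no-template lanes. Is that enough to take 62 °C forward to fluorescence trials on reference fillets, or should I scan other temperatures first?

What I need from this temperature is reliable amplification from fillets within 35 minutes. Much cooler, and the polymerase slows while mispriming gets easier. Much hotter, and the primers anneal poorly and the enzyme eventually suffers. My scan covers 56 to 68 °C and the winner sits in the middle, with weaker results on both sides, so I have no reason to look outside that range. Finer steps might favour 61 or 63 °C, but LAMP optima are usually a few degrees wide.

Could the gel mislead me? Endpoint ladders saturate, so the brightest needn't be the fastest. That would matter near the detection limit, but 62 °C already works at 1,000 copies and the fillets should supply far more. Bst 3.0 can also make ladders from primers alone, especially in long incubations, but my blank no-template lanes argue against that at 35 minutes.

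Could the best gel condition be wrong for the readout? Transferring too little starves TnpB of target, while too much brings enough LAMP buffer and DNA to risk interference. Putting 2 µL into a final 20 µL dilutes those tenfold and should still leave ample amplicon. Detection also runs separately at 37 °C, so the nuclease never experiences the LAMP temperature, and I have no compromise to strike between the two enzymes.

That leaves extract inhibition, guide recognition and discrimination from related fish. A ladder doesn't settle any of them, but neither would more temperatures on the same template. They are what fluorescence trials on reference fillets will test. The one practical risk I'd guard against now is carryover, because I have to open tubes full of amplicon, so I'll do that well away from extraction and reaction setup.

I'm confident the scan is enough for this step. I'll take 62 °C for 35 minutes forward to the reference fillets without scanning further.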